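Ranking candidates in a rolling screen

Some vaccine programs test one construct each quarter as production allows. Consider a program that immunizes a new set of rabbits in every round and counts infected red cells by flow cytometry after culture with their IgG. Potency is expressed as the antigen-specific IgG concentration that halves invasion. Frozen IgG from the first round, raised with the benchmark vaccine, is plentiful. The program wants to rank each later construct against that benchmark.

The natural first move is to include the frozen benchmark in every cytometer run and divide by its result. This corrects for changes in staining, cultures and instrument settings. However, each construct remains tied to its own rabbits, and separate cohorts given one vaccine can differ two- to threefold in potency per microgram of specific IgG. The ranking may therefore reflect the quarter in which a construct was tested.

Instead, immunize a benchmark group in every round. Randomize that round's animals among construct, benchmark and negative control, and keep the facility, period and interval to bleed the same. Estimate each animal's half-inhibitory concentration, then report the construct-to-benchmark ratio of geometric means within the round, with a confidence interval. Rounds lacking a fresh benchmark are exploratory.

The size of cohort shifts is poorly documented, so track it in your own system. First confirm that the frozen samples reproduce their original values, since failure suggests drift or storage damage. If they do, a gap between them and the fresh benchmark suggests a cohort or vaccine-lot effect.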